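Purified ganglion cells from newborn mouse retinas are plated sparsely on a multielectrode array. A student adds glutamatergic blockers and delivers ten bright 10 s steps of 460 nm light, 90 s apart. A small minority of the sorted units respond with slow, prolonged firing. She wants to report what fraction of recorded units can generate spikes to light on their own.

**1. Most people would first compare light-evoked firing with baseline. Is that right here?**

Yes. For each unit, she should test firing during and shortly after the steps against the preceding 10 s, then divide the number of responders by the number of recorded units. Applying the same analysis to dark periods estimates chance passes.

**2. When would that approach mislead?**

It misleads in a census of all ipRGC types in intact retina. There, weak melanopsin currents probably boost firing driven by rod and cone pathways, and silencing those pathways can hide roughly two thirds of candidates. One would first compare cone-matched, rod-saturating spectra without drugs, look for a late difference absent at onset, and accept cells passing either test. Support varies by laboratory, so anyone doing this should check it in melanopsin knockouts.

**3. Why is that addition unnecessary for her?**

Her purified culture has no rod or cone circuitry, so there is no such drive for melanopsin to boost. She is asking about unaided spiking, which her existing recordings measure directly.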